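A mouse geneticist who sees nearly normal RNA staining and normal behaviour would naturally assume that a brain region has escaped a conditional deletion. Yet many of its neurons may lack the receptor's currents. Stained cells probably conceal unstained ones, and those with receptors may suffice for the tasks.

An immunologist can be similarly reassured when chloroquine-treated cells, given ready-made peptide, stimulate T cells normally. The drug may nonetheless have lowered MHC-I, which displays the peptide. Probably so much peptide is supplied that the response stays at its limit. In each case, the outcome stays high while the capacity beneath it falls.

Consider a case from pharmacology.

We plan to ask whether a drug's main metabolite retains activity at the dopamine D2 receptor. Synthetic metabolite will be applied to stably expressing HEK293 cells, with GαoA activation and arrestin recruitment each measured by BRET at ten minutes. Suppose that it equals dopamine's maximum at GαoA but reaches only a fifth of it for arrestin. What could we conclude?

One of these outputs is strongly amplified, and can therefore be complete when its input is far from complete. The GαoA signal corresponds to the mouse's behaviour or the T cell response, and the metabolite's efficacy to the depleted neurons or MHC-I. Reading the heights literally would overstate efficacy and could invent a G protein bias.

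We could conclude that the metabolite is an agonist, and a weak partial one for arrestin recruitment, but not that it is biased or as efficacious as dopamine at GαoA. Full GαoA curves can come from very weak D2 agonists, even one reported inactive in a cAMP assay. This may not hold in every laboratory, as findings are mixed, so check whether aripiprazole also matches dopamine. Judge efficacy from arrestin or Gαi1. Then fit each pathway to the operational model and subtract dopamine's log(τ/KA) from the metabolite's. Claim bias only if these differences differ significantly between pathways, and check the claim against Gαi1.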